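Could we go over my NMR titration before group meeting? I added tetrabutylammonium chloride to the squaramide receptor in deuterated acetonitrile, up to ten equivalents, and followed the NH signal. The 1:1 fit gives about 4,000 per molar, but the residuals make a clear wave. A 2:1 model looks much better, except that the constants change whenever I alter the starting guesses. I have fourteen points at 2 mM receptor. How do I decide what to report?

For group meeting, report an apparent 1:1 constant of roughly 4,000 per molar, show the residuals, and say that the model is inadequate. Don't quote the 2:1 constants, since your data don't determine them. Two receptors sharing one chloride is plausible, but so is squaramide aggregation.

1. Dilute the free receptor from 2 to 0.1 mM. A moving NH signal indicates self-association.
2. Repeat at 0.2 and 2 mM with about twenty points, half below one equivalent. Use dried salt dissolved in receptor solution, since concentration errors also produce waves.
3. Fit both titrations globally, including any CH signals that move.

Report 2:1 constants only if they converge from different guesses. Otherwise, use the dilute 1:1 value, provided its residuals are random.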